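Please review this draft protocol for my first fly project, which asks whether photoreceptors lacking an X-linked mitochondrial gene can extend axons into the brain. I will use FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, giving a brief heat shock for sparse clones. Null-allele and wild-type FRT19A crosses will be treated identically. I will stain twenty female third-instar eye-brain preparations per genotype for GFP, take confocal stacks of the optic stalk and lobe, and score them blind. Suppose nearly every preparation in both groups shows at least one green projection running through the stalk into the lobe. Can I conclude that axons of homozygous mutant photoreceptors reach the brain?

I need a green projection to mean an axon from a homozygous mutant photoreceptor. With Tub-Gal80 opposite the null on FRT19A, recombination should label the correct daughter cell, and females provide the two X chromosomes required. Identical treatment and blind scoring deal with handling and observer bias, but neither identifies the projection.

What else runs through the stalk? Bolwig's nerve carries the larval photoreceptor axons along exactly this route, and GMR-Gal4 is active in those cells. They arise in the embryo, so a larval heat shock would not make them homozygous. If Gal80 incompletely suppresses this strong driver, they could supply a green projection in almost every animal of either genotype. I don't know how much these stocks leak, but a score of at least one projection would look the same whether mutant axons grew normally or all failed.

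Could the wild-type cross settle that? Its positives might be real clonal axons, while the mutant positives might be Bolwig's nerve alone, with the mutant clones dead or stalled. Matching frequencies would hide precisely the difference I am looking for. Nearly universal labeling is compatible with efficient clone induction, but also with a nerve present in every preparation, and twenty samples cannot separate those explanations.

Inherited protein and mitochondria could also support a truly mutant axon. That would limit a claim that the gene is dispensable, although it would not undermine the narrower claim that genetically mutant cells reach the brain.

The risk of misidentifying the projection is too real for me to draw the conclusion from this score. I would instead start from GFP-positive photoreceptor cell bodies in the eye disc and score the fraction of clones whose axons can be traced into the lobe, excluding Bolwig's nerve and comparing similar distances behind the furrow. That requires extending the stacks to include the disc.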